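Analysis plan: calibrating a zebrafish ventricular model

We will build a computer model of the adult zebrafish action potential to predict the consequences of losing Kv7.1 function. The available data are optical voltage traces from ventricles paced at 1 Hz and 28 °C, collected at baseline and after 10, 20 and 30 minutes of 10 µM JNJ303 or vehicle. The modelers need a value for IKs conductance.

Conductance will be fitted only to responses shown to reflect IKs. JNJ303 has an IC50 above 100 µM on zebrafish Kv7.1/KCNE1. Treating its effect as IKs removal would therefore build a probable off-target action into every prediction.

Each candidate drug must meet three criteria.

1. It must lengthen phase 3 relative to time-matched vehicle. We will estimate this per heart as APD80 − APD25, the difference between durations at 80% and 25% repolarization, averaged over about ten beats.

2. It must prolong APD80 more when IKr is blocked. Additional hearts will receive 10 µM E4031 for 30 minutes, followed by the candidate in continued E4031. Change will be measured from the stable E4031 baseline.

3. It must inhibit zebrafish channels at the working concentration, assessed in oocytes expressing Kv7.1 with and without KCNE1.

We expect JNJ303 to fail, so we will also collect recordings with 100 µM chromanol 293B and allow for incomplete block when fitting. Because existing evidence is sparse, predictions will span a range of conductances and exclude adrenergic stimulation.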